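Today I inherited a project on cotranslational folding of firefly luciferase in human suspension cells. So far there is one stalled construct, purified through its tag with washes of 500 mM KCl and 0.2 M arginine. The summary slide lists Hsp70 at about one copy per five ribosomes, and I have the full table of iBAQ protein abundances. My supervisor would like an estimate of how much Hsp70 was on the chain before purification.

My instinct is to scale up for losses, but that presumes the surviving Hsp70 is on luciferase. This buffer can pull off most of the 40S while the chain stays on the 60S. Bridge proteins such as eL24 may then become floppy enough to be substrates. The whole signal could come from sites we made ourselves.

So I will divide every iBAQ value by the large-subunit mean. Luciferase near one, scarce small-subunit proteins and recovered eIF6 would tell me the interface is open.

Next I need more lengths, folded and unfolded, prepared identically. Binding to the chain should generally change with length, whereas a flat line suggests something they share.

Location matters most. I will exchange into arginine-free HEPES with 100 mM KCl and magnesium, crosslink with 1 mM DSBU for one hour at 25 °C, and search the spectra against everything present. Luciferase must link somewhere, perhaps to uL29, before missing Hsp70 links mean much.

Flat occupancy with only ribosomal contacts would mean probable background. That mechanism is inferred from thin evidence, and my supervisor's question would still need a gentler purification.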